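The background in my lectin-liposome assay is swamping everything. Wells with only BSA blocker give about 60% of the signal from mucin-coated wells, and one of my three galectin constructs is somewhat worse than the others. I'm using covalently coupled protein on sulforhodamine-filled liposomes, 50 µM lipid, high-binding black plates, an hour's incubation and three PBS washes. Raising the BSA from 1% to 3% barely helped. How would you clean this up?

My best bet is that the galectins are binding your blocker. Ordinary BSA can carry glycoprotein contaminants, so adding more wouldn't help. Try a carbohydrate-free blocker or 0.5% polyvinyl alcohol for an hour, and use it as the liposome diluent too. Avoid milk and serum, which contain ligands, and Tween, which releases the dye.

The next suspect is too much sticky liposome. Titrate down through 15, 5 and 1.5 µM lipid, wash five or six times, and choose the best mucin-to-blank ratio. Check that leftover coupling groups were quenched. Aggregation could also contribute, particularly with the worst construct, so check by DLS and couple less protein if the size has grown.

One plate should separate these. Compare both blockers, with and without mucin, using 50 mM lactose, 50 mM sucrose as its control, and quenched, protein-free liposomes. Background removed only by lactose means glycan binding. If protein-free liposomes stick too, the lipid surface is responsible, and 2 to 5 mol% PEG-lipid should help. If only the conjugates stick despite lactose, suspect damaged or crowded protein.

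Should the background persist, move to medium-binding plates and report lactose-inhibitable signal, with asialofetuin as a positive control.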